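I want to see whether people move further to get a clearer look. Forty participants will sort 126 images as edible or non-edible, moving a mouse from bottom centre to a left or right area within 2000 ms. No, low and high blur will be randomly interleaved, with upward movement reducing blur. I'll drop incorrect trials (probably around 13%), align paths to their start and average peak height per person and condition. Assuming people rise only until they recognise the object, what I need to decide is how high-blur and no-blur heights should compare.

The dropped trials will probably cluster in the high-blur condition, so its mean will come from a more selected set of paths. If errors are mostly early guesses made low on the screen, removing them will raise that mean somewhat. If they are mostly hard images that people climbed a long way to see, removing them will lower it. Neither should erase or reverse the contrast. About 87% of trials remain overall, and correct trials are the ones that best reflect the height needed for recognition.

A sharp image can be recognised at the start, so people need only rise as far as reaching the response area requires. A heavily blurred image needs extra upward movement before it becomes recognisable. Random interleaving prevents people from planning for a blur level in advance, and aligning the paths removes differences in starting position.

The prediction is that mean peak height will be greater with high blur than with no blur, with low blur probably in between. Test this as a within-person difference across the forty participants.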